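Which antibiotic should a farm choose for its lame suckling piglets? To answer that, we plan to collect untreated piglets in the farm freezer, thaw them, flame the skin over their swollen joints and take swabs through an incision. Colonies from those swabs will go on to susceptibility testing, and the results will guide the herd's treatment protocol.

A susceptibility result describes the colony picked, and that colony comes from whatever the swab collected. In thawed piglets, flaming alone leaves about two thirds of swabs mixed, so you could easily choose a drug for a bystander. The choice therefore starts at the skin. Apply 70% alcohol, flame for 2–4 seconds, cut with a sterile blade and swab the synovial membrane. Mixed cultures roughly halve, leaving nearly a third. Since growth alone does not prove arthritis, test isolates that grow moderately or profusely in pure culture from joints with lesions.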